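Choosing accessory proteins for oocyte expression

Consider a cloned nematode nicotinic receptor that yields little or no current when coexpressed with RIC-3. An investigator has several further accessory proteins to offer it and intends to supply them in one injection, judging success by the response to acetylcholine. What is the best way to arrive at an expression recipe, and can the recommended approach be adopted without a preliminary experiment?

Divide one oocyte batch among receptor plus RIC-3, the same with each candidate individually, and the same with all candidates. Record on a single day beside a proven relative, and confirm the best condition in another batch.

The reason for this layout can be relied on without a trial: a failed pool does not exclude its members. Brugia malayi ACR-16 is weakly rescued when NRA-2 or EMC-6 is added to RIC-3, yet pools containing them give less current or none. It is equally firm that some receptors need combinations, as the levamisole receptor does.

The winning recipe cannot be taken on trust. For a filarial ACR-16, workable starting conditions are C. elegans NRA-2, EMC-6 and NRA-4 as candidates, 12.5 ng of each cRNA in 50 nL, and 100 µM acetylcholine on day two, repeated on day three. Whether pools conceal rescue in other silent receptors, with a species' own helpers, or at lower doses remains unsettled.

Adopt the comparison outright, therefore, and accept a pool only when it performs at least as well as the best single addition.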